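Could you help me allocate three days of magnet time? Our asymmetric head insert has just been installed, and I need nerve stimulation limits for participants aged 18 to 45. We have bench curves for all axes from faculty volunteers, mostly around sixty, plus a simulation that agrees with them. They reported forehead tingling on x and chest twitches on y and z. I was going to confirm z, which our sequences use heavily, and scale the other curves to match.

Spend the time on x first. A factor borrowed from z could leave it much too high, because the facial threshold climbs especially steeply with age and footward displacement. Your faculty are older than your participants and may also have lain farther out.

1. Book 20–30 people spanning 18 to 45.
2. Place each in your imaging RF coil, as deep as you will ever scan. Measure glabella-to-isocenter distance on a localizer.
3. Find first sensation at several rise times, noting where it occurs.
4. Repeat 2 and 4 cm outward. About 20 mT/m per centimeter is plausible, but that figure comes from a single design.
5. Keeping nonresponders, fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Here P is stimulation probability, τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and offset.
6. Evaluate G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for your youngest participants at full depth. Half would feel that amplitude, so stay below it.

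Use the remaining hours for y and z.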